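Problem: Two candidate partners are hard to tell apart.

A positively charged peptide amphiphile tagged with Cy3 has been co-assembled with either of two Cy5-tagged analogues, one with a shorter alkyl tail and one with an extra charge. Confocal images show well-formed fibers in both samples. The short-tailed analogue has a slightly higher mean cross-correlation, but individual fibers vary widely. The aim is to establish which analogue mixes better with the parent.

Most people collect more images, which cannot correct any bias from the tags. Instead, remake both samples with Cy5 on the parent and Cy3 on the analogues. This switch can shift the average and redistribute per-fiber scores, even with 5 mol% dye far from the β-sheet core. If the shift resembles the gap between analogues, or the winner changes, imaging cannot decide. Either way, judge mixing from untagged fibers, requiring that circular dichroism deviate from the weighted average of the pure components and that the monomers' individual hydrogen/deuterium exchange curves grow alike.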